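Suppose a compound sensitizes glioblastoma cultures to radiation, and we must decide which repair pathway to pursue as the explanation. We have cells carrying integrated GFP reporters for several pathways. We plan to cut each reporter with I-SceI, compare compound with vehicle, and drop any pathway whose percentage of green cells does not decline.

Green cells arise from nuclease-induced repair or from background. Schematically:

Observed change = change from repair + change from background.

A zero on the left therefore implies unchanged repair only if background stays constant. Birabresib breaks that assumption in U251 EJ2-GFP cells, which it turns green without nuclease.

To test the assumption for our compound, remove the repair term. Omit I-SceI and compare compound with vehicle in every reporter, keeping dose and duration the same. Wherever background climbs appreciably against the usual nuclease-induced signal, keep that pathway under consideration and measure it with pre-cut, non-replicating plasmids.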